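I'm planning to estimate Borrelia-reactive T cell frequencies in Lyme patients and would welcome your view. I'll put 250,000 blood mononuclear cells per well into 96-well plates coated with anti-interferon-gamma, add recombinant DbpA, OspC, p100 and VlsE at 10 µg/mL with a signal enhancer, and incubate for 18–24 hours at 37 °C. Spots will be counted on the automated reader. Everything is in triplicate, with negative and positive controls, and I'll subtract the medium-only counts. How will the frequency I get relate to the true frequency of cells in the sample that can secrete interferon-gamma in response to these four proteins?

Interferon-gamma ELISpot was established on blood mononuclear cells responding to recall antigens. It relies on viable T cells, enough contact with presenting cells, and an antigen that does little on its own. Your 250,000 unfractionated cells provide the contact and the monocytes, but the antigens deserve some thought.

Unlike short peptides, whole proteins need uptake and processing. Overnight incubation allows this, mainly for presentation to CD4 cells. CD8 cells that would recognise the corresponding peptides will be poorly represented, but that matters little when your target is cells responding to the proteins themselves. Dose could also limit activation, although 10 µg/mL is a conventional, generous concentration. Responses there usually change slowly with dose, so you would probably need a severalfold error to shift counts much.

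The method also assumes little innate stimulation. These four are Borrelia proteins that may have been made in E. coli, and endotoxin or retained lipid groups could induce bystander spots that medium subtraction would miss. Purified, non-lipidated, low-endotoxin preparations usually contribute little, so check the specification and include a few unexposed donors. Likewise, put the enhancer in your medium-only wells. Ordinary costimulatory enhancers mainly help cells that have already recognised antigen, and nothing you describe suggests otherwise.

Your background-subtracted count should be a reasonable estimate of the true frequency, tracking it approximately proportionally and probably falling somewhat below it, because some capable cells will not meet antigen or secrete enough within 18–24 hours. Multiply net spots per well by four to get responders per million mononuclear cells, so that 20 spots means 80 per million. Report this as the frequency of overnight interferon-gamma responders, predominantly CD4 cells, rather than of all Borrelia-specific T cells.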